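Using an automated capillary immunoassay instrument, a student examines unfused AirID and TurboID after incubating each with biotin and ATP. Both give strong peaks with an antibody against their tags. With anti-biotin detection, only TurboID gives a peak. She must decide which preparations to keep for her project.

Test AirID on another protein before discarding anything.

1. Why is the missing peak uninformative? Unlike TurboID and BioID, active unfused AirID does not detectably label itself. That rests on limited blot evidence, so sensitive instruments might reveal traces.
2. What should she run? She should combine AirID, biotin, ATP and an AviTag protein of distinct size. A substrate peak exceeding the no-enzyme control demonstrates catalysis.
3. Would an AirID–bait fusion also stay blank? It might become labelled, but she should judge proximity labelling at a known partner's peak.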